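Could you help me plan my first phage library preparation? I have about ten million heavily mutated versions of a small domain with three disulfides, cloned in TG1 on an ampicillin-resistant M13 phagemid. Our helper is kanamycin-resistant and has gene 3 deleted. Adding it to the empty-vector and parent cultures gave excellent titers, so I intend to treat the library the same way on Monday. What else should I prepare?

Your titers come from cultures in which every cell makes the same tolerated construct. A library culture also releases phagemids encoding harmful variants, which may enter other producers through F pili. That mechanism has not been established, but library yields can be several logs lower despite excellent controls.

On Monday, superinfect small cultures of parent, library and both together. If the library yields well, carry on. If the combination falls well below what its parent cells should supply, the library is inhibiting them.

For a poor yield, the essential change is to produce phage in F-negative cells that already contain the helper. Transform DH5alpha with helper DNA now and prepare electrocompetent cells. Extract plasmids from your helper-free TG1 library and electroporate them, aiming for 30 million transformants to keep about 95% of clones. Following recovery, incubate overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.

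Look for 10^10 to 10^11 ampicillin-resistant units per mL on TG1. After each panning round, infect TG1, extract the plasmids and electroporate your producers again.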